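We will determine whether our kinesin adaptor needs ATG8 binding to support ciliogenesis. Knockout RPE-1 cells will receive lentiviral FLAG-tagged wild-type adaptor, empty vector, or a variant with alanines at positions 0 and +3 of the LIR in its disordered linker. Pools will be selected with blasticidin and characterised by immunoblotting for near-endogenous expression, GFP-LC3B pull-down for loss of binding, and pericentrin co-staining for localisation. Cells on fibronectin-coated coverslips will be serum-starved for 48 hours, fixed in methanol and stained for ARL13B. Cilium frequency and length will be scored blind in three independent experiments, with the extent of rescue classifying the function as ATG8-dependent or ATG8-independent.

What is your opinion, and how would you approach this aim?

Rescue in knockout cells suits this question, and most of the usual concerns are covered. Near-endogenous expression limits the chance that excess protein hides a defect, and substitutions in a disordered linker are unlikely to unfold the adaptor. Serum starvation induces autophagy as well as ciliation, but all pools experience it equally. What would full rescue mean, though? It indicates independence only if the variant has lost every ATG8 partner, and LC3B is just one of six. The alanines remove two anchors but leave the flanking residues, whose contribution to binding varies between paralogs. A variant could therefore lose LC3B yet hold a GABARAP well enough to support ciliogenesis. It would pass all your checks, rescue normally and be misclassified.

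Before interpreting rescue, I would extend the pull-down to all three LC3 and all three GABARAP proteins. I would also carry a deletion of about ten residues, spanning the core and its C-terminal flank, through the same assays, since a disordered linker is likely to tolerate it. Base the classification on the smaller change that strongly reduces binding to all of wild type's ATG8 partners while preserving expression and localisation. If neither does, rescue leaves the question open.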